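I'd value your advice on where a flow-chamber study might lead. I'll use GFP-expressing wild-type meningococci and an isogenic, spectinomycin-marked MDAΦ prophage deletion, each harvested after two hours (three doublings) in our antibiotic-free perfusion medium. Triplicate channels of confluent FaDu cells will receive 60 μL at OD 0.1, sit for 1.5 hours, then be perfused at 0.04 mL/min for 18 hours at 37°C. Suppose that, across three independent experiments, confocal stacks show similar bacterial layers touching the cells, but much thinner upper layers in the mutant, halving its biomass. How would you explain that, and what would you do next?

My first thought is whether the mutant just grows more slowly, since halving biomass takes only one lost doubling in 18 hours. Both strains manage three doublings in two hours in this medium, which argues against a substantial defect, though it could hide a few percent. But such a difference compounds to twofold only during sustained exponential growth. At 40 minutes per doubling, an inoculum of roughly several million bacteria would crowd the surface within hours, after which nutrient supply and shedding should govern thickness. Growth rate seems an unlikely explanation.

Could the labels mislead me? Spectinomycin is absent during preculture and perfusion, so it cannot stress one strain selectively, and a large cassette burden should have shown in growth. GFP needs oxygen to mature and its signal fades with depth, but both strains share those limits, and the upper layers meet fresh medium first. Dimming should penalise the thicker wild type more, understating the difference.

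The static incubation lets both strains settle and attach, and the similar basal layers suggest that the FaDu cells support them equally. Perfusion, however, both feeds the bacteria and carries away any that are weakly held. The bottom layer can grip the epithelium through type IV pili, whereas the upper layers can only grip other bacteria.

I would therefore read this as the prophage promoting cohesion between bacteria under flow, with little effect on epithelial attachment. MDAΦ is filamentous and is extruded without lysis, so filaments retained on the bacterial surface could link neighbours. Next I would stain for capsid protein and pilin through the depth of the biofilm, using the deletion as the capsid-negative control, and combine time-lapse imaging with effluent counts. I would expect phage filaments among the upper wild-type bacteria, and mutant layers that begin normally but shed more for their size.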